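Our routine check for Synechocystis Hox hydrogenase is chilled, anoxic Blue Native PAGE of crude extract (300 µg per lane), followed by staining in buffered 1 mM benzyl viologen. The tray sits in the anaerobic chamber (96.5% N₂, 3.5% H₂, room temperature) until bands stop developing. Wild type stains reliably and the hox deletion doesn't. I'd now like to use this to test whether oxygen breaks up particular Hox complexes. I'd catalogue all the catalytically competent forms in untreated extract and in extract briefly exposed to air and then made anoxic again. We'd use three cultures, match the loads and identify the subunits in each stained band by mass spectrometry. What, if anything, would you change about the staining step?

The routine check needs only one visible band, whereas a catalogue needs every competent form to stain, including scarce or recently oxidised ones. Each part of the stain must be judged against that stricter demand.

The deletion strain establishes that staining depends on Hox, and chilled, anoxic electrophoresis limits damage during separation. Benzyl viologen can accept electrons from the hydrogenase module without the diaphorase subunits, so partial complexes need not be missed for that reason.

The chamber gas excludes oxygen, but it also supplies the substrate and sets the reducing power. At 3.5% H₂, the solution holds only about 27 µM hydrogen, against roughly 800 µM under the pure gas. Reducing half of the 1 mM viologen takes 250 µM, so staining depends on continued delivery through liquid and gel, with strong bands drawing on the same limited supply as weak ones.

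The driving force is also small. Assuming pH 7, the hydrogen couple sits near −370 mV, compared with −414 mV under pure H₂ and about −360 mV for benzyl viologen. Bands may therefore stop developing because the dye approaches equilibrium, or because its production merely balances diffusion. A plateau does not show that all active forms have appeared.

This matters most for the air-exposed extract. Oxidised Hox needs reductive reactivation, which restoring anoxia does not guarantee, and electrophoresis separates it from the extract's reductants. Under weak hydrogen, an intact complex could reactivate too slowly to stain and be scored as broken up. Matched loads and replicate cultures would reproduce that error, while mass spectrometry of stained bands would never sample the missing form. Such losses are unmeasured, but reliable staining of the main wild-type activity does not exclude them.

The change to make is therefore the gas. Stain both treatments together in H₂-saturated viologen buffer, in a sealed vessel under 100% H₂, photographing at intervals to catch late bands. Where a band still disappears after air exposure, include the corresponding unstained position in the mass spectrometry before attributing its loss to disassembly.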